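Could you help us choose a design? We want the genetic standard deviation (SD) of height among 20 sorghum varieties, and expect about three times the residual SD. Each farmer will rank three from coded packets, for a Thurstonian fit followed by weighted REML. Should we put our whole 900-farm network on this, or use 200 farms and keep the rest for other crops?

Loyalty to familiar varieties is what people usually fear, but coded packets keep the names out of it.

Look instead at how large your differences are beside the noise. A ranking tells you how far apart two things are only if they sometimes change places. Near-certain winners and losers have huge variances, and a weighted analysis hardly counts them.

Your tallest and shortest sorghums will seldom be upset in the 30 appearances that 200 farms provide. You would get a convincing order with too small a spread, and undervalue the scope for selection.

Use the whole network, which gives 135 farms per variety. About 30 generally suffice when genetic SD is under twice residual SD, but beyond that the two-stage estimate tends to be low, and more than 100 may be needed. Before packing seed, simulate the 900 farms at ratios of three and four, reduce the values to ranks, and run both stages to see whether the remaining bias and failed fits are tolerable.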